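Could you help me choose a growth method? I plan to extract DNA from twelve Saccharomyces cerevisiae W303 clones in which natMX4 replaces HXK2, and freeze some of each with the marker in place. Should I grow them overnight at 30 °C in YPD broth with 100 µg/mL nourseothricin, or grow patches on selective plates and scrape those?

With a marker that must stay put, I first ask whether it depends on some activity being kept off, since repressed genes are seldom completely silent. That matters for another nourseothricin marker, the SAT1-flipper. Its Candida albicans MAL2 promoter leaks in S. cerevisiae, probably letting FLP recombinase cut out the resistance gene even on glucose. Those strains grow poorly in selective broth, and are propagated on YPD plates with 10 or 75 µg/mL of the drug.

Such a leak requires a cassette that can remove itself. Yours is natMX4, a stable insertion that encodes no recombinase, and liquid selection at 100 µg/mL is routine for it. Patches would only add work. Pick each clone into the selective broth, shake overnight, freeze a portion in 15% glycerol, and pellet the rest for DNA.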